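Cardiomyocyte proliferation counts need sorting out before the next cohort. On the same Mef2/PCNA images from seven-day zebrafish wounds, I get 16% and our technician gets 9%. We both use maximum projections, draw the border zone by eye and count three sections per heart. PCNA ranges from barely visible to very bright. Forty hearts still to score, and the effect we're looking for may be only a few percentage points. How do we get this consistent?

The likeliest cause is that you draw the PCNA cutoff differently, followed by different border zones and false overlap in projections. To find out, both mark nuclei within identical outlines on five images. If the gap closes, it was the border. Otherwise, check whether the disputed nuclei are dim or overlapping.

Replace the visual cutoff with a measurement. Segment Mef2 nuclei using StarDist or Cellpose, measure mean nuclear PCNA and apply one rule, starting with three standard deviations above negative remote cardiomyocyte nuclei in the same section. Check it against images and keep acquisition settings fixed.

Define the border as a 100 µm band generated from the traced wound edge, since wider zones dilute the index. Score single optical planes, because projections put proliferating non-myocytes on top of Mef2 nuclei. Take the three sections with the largest wounds, avoiding consecutive ones, and pool counts into one value per heart, ideally from several hundred nuclei.

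Then independently score six hearts, aiming to agree within one or two points without a consistent offset, and lock the rules before scoring all forty blind. If you still disagree, have one blinded person score everything. Never divide groups between scorers.

For the next cohort, an EdU pulse gives a much clearer positive signal.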